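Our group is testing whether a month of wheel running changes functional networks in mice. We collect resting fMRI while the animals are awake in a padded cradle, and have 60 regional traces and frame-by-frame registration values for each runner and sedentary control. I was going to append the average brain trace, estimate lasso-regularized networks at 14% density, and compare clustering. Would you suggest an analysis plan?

Use that average as a regressor before estimating the networks. Appending it is unlikely to change how clustering depends on movement, whereas regressing it out should reduce the dependence. Graphical lasso by itself is motion-sensitive from around 5% to 25% density and settles only in denser networks, so calmer runners could appear rewired.

First remove drift, white matter and ventricular signals, the six registration parameters, their previous-frame values, and all twelve squares. Then fit trace = a + b·average + e for each region and build networks from e. Build a second set without the average removed, since removal can warp the exercise contrast.

Choose each mouse's penalties to give equal densities over roughly 2–50%. At every density, correlate clustering with mean framewise displacement, and bootstrap mice to compare the two sets on identical resamples. This guidance rests on limited human evidence, and the boundaries may differ in mice.

Finish with clustering ~ running + mean displacement + mean pairwise correlation. If running changes fidgeting, this adjustment may also absorb some true effect.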